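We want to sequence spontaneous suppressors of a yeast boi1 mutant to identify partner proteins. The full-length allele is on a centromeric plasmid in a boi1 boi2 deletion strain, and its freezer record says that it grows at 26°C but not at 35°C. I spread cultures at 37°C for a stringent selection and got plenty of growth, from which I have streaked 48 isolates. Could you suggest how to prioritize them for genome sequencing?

Hold the sequencing, because these may be unsuppressed cells. Some full-length boi1 mutants fail at 35°C yet grow at 37°C, possibly because heat raises PI(4,5)P2 and assists their weakened PH domain. Spot dilutions of the original mutant and its wild-type parent at measured temperatures of 26°C, 35°C and 37°C, and score after two days. If the mutant recovers at 37°C, repeat the selection at 35°C, keeping the allele on its centromeric plasmid. Sequence only isolates that grow again at 35°C while the original mutant fails on the same plate.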